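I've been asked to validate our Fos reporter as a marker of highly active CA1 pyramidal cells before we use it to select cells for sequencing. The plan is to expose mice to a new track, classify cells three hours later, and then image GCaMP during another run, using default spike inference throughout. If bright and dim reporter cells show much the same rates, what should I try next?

Before changing the reporter threshold, I should examine my yardstick. It is a derived number, and I'm assuming that it converts alike in both groups. If one group yields signal more readily, it gains an unearned advantage. In ChIP-seq, which maps proteins by capturing the DNA attached to them, some sites look occupied just because they supply more starting DNA, probably through easier fragmentation and recovery.

My equivalent of starting yield is calcium signal per action potential. Here the advantage is known, from slices, to lie with non-induced cells. Induced cells give smaller transients despite similar decay and intrinsic electrophysiology, and the reason is unknown. I could discard a good reporter because my yardstick undercounts the cells it marks.

A tie would actually suggest more firing, or differently patterned firing, in the bright cells. My next move would be current clamp with imaging in neighbouring bright and dim cells, using our own indicator and expression method. I'd evoke counted spikes and bursts, add noise to in vivo levels, and run the default inference. If it recovers a smaller fraction from bright cells, I'll reassess the tie with that shortfall included before judging the reporter.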